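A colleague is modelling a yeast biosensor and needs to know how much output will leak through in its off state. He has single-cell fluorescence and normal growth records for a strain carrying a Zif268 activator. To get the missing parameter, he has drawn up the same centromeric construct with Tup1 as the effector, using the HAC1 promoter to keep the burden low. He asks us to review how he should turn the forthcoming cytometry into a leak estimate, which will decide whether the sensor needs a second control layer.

The leak estimate depends on having a repressor strain that grows, and his design is unlikely to supply one. Zif268 coupled directly to Tup1 can block the formation of pickable colonies even from HAC1 on a centromeric plasmid. Changing to the Sin3 C-terminus carries the same danger. His activator records offer no reassurance, because a protein that binds dozens of chance nine-base sites may become harmful only when it silences the neighbouring genes. He should obtain the parameter with TetR, which has a 19-base operator and supports normal growth with these domains.

1. Make the fusion with TetR first, a linker bearing the SV40 nuclear localisation signal next, and Tup1 last. Keep HAC1, which supplies enough to shut down a strong promoter.
2. Place four tet operators in the output promoter. TEF1 is a proven choice and needs no library screen.
3. Introduce both parts into the sensor's final host and check for colonies by day three, since genetic background can affect tolerance. If the sensor must have a zinc finger, test that version beside TetR. Lower or inducible expression is an untested fix.
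4. Measure repressed cells, cells with the operator-bearing reporter alone, and nonfluorescent cells. The unmodified promoter is the wrong reference because operators can shift expression.
5. Calculate leak from mean fluorescence as (repressed − nonfluorescent)/(reporter alone − nonfluorescent).
6. Look at the histogram and also model the dark and bright groups separately. Expect around nine cells in ten or more to be dark. The rest may have lost the plasmid and could dominate the average leak.
7. Verify that 50 µM tetracycline brings the whole population back on.

Recruiting Tup1 through Zif268–Mig1 is a poor shortcut, because cells grow but split into repressed and unrepressed groups. The growth warning rests on limited observations, with off-target sites unmapped, and a side-by-side plating would test it in his host.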